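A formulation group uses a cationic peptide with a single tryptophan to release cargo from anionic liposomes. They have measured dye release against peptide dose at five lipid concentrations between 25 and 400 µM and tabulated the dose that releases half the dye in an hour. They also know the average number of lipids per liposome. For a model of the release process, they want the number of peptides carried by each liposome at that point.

The count is Nx, where N is lipids per liposome and x is bound peptide per lipid, so any error in x passes straight into it.

Begin with mass balance. Total peptide P is free peptide F plus bound peptide, giving P = F + xL at lipid concentration L. Define the partition coefficient as K = xW/F, with water concentration W equal to 55.3 M at 37°C. Substitution gives P = x(L + W/K).

Fitting the tabulated doses to this line assumes that equal leakage means equal x and that K is constant. Straightness proves neither. Leakage can give a K severalfold above that from tryptophan fluorescence, possibly because efflux is irreversible and follows insertion, translocation and defect formation. The gap is not established across peptides, so no correction factor exists. We need F itself.

Tryptophan emits near 355 nm in water and near 330–335 nm when buried. A mixture's spectrum is the sum of both contributions, and the free band's amplitude is proportional to F. Provided that binding shifts the emission, the procedure follows.

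1. Prepare dye-free samples spanning the undiluted leakage concentrations, with identical buffer, temperature and incubation time.
2. Record full spectra with 280 nm excitation while stirring, and subtract matching liposome blanks.
3. Fit peptide in buffer at known concentration C with one log-normal band of amplitude A₀.
4. Fit each sample with two log-normal bands. Hold the free band's position and width, and obtain its amplitude A. Let all three bound-band parameters vary, which removes any need for a fully bound reference.
5. Calculate F = CA/A₀, then x = (P − F)/L.
6. Confirm the blue shift, check that x lies between zero and P/L, and test for aggregation by dynamic light scattering.
7. Interpolate x to each half-release dose and multiply by N. Avoid imposing one K, because it can vary non-monotonically with both P and L.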